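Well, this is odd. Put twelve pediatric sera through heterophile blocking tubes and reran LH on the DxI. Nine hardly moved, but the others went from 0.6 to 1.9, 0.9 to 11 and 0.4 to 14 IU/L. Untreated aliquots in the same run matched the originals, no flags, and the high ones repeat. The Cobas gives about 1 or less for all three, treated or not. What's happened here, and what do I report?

Most likely the blocking tubes have created a false signal in the DxI LH assay. They can do this on Access and DxI analyzers, leaving most samples nearly unchanged while a minority jump, sometimes more than tenfold. Report the original, untreated results of 0.6, 0.9 and 0.4 IU/L with your usual pediatric ranges. They reproduce and broadly agree with the Cobas, while the rises appear only with treatment on one platform. If any treated values went out, correct them and phone the clinician, since they could suggest puberty.

The assay's particles carry goat anti-mouse antibodies, which probably react with the blocker's mouse antibodies, though that mechanism is unproven. With only three affected, something in those sera may contribute. Less likely causes are underfilling, which is easy with pediatric samples and concentrates the blocker, or inconsistent tubes within the lot. Unmasking of real LH is very unlikely, because the Cobas should have seen it.

Stop using these tubes for DxI LH, and don't count on a new lot to fix it. Investigate suspect results with untreated serum on the Cobas, with dilution or PEG against control sera as a fallback. If you need a blocker, ask Beckman about ones for interference against goat antibodies or the alkaline phosphatase label, and test them on ordinary sera first.

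To rule out a handling or lot problem, check the volumes used and whether those three shared a lot. You can also put LH-free diluent and a low-LH serum pool through several tubes at the specified volume, usually 500 µL, and at half volume, with untreated aliquots alongside. A rise in diluent shows that the reagent alone is enough, while a rise only at half volume points to underfilling. If serum remains, retreat the three in fresh tubes, ideally from another lot. The same sera rising again points to a sample-dependent reaction, which a clean blank or pool wouldn't exclude.

Freeze the leftovers and send the paired results and lot numbers to Beckman and the tube maker. I'd also review earlier LH workups that used these tubes, since an artificial rise could have hidden a real fall.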